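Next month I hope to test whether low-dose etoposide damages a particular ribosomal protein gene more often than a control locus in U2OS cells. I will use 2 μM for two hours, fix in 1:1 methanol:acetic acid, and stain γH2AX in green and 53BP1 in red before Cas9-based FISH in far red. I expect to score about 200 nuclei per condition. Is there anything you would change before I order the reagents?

Your images will record whatever the antibodies can still bind after fixation. Following this acid, that means almost no γH2AX foci at mild doses, even while some 53BP1 remains. Extracted histones are a likelier reason than spoiled epitopes. Antibody labelling completed after plain methanol endures the acid without a crosslinker, mostly preserving counts while lowering contrast and overlap between the two markers in damaged cells. Reports from different labs disagree, so try each antibody both ways beside methanol-only coverslips. Start with methanol, and hold the acid until the secondaries are done.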